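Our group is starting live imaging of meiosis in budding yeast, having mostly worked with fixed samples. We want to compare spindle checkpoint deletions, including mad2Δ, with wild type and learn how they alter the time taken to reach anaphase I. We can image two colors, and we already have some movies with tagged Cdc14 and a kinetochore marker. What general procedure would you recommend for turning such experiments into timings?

Two choices matter most: use bulk Rec8 loss to call anaphase I, and time the approach to metaphase separately from metaphase itself.

Although Cdc14 release works in wild type and mad3Δ, it frequently comes before kinetochore splitting in mad2Δ and mad1Δ. Using it there inflates the apparent acceleration. Those two mutants also reach metaphase I slowly and then leave it quickly, so one overall duration mixes opposing changes.

1. Put Rec8-GFP and a red kinetochore tag, such as Mtw1-tdTomato, into every genotype. Keep tagged Cdc14 in separate strains.
2. Begin filming in prophase. Call the reclustering of dispersed kinetochores t0, and call the division of that cluster t1.
3. Call the first frame of abrupt, persistent loss of most Rec8 t2. The pericentromeric fraction lasts until meiosis II and should not delay your call.
4. Compare your intensity cutoff with poleward separation in trial movies of each genotype, and then hold one rule constant.
5. Present t1 − t0, the approach to metaphase, and t2 − t1, metaphase I, together with t2 − t0.
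6. In your Cdc14 movies, subtract splitting time from release time for every cell. Retain negative values, which identify the reversed cells that averages can hide.
7. Include mad3Δ, or use it alone if you only want the checkpoint removed. It shortens metaphase similarly with events in their normal order, though it has its own defect in chromosome association with the spindle. An effect confined to mad2Δ should not be assigned to checkpoint loss.

If tagging Rec8 in a strain proves impossible, use the start of sustained spindle elongation. Validate it against Rec8 in a companion strain, because faulty attachments might change spindle length.

The cause of the reversal is unknown, and it is not established for mitosis, meiosis II or other species. The gap between Cdc14 release and Rec8 loss is also uncertain, so estimate it in your strains against a shared landmark such as splitting.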